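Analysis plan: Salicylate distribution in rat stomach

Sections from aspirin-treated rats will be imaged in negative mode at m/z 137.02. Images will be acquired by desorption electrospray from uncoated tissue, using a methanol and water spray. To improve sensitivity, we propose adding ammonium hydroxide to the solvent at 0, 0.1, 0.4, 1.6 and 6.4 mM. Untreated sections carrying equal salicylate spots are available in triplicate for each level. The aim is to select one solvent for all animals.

The fourfold series will be retained. Closely spaced levels and microscopy are needed when an additive alters matrix crystallization, as peracetic acid does in sprayed norharmane, where a doubling can turn enhancement into suppression. These sections are uncoated and sampled by a liquid spray, so there are no matrix crystals to alter.

We will divide the mean spot intensity at each level by the additive-free mean. We will adopt the lowest level that is within replicate scatter of the best and sprays stably. If none beats the control, we will use plain solvent.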